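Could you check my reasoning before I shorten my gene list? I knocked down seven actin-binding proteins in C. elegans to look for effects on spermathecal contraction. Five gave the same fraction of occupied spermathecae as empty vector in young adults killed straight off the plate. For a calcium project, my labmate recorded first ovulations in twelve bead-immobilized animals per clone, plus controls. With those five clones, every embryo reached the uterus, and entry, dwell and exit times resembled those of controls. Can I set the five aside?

Yes, set them aside. Normal occupancy is weak grounds for dropping a gene when all your evidence comes from worms that crawled until they were killed, because body movement may help push embryos through a weak spermatheca. Your labmate's recordings already show normal, punctual transit in animals that could not crawl. Twelve movies would miss a defect affecting 30% of transits only about 1% of the time, so you need no further imaging. Record the five as having no detectable defect, note that knockdown may have been incomplete, and pursue the other two.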